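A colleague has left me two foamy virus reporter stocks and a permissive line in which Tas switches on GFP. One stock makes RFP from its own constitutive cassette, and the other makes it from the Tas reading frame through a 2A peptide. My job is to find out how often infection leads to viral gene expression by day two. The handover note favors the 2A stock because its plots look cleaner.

Use the constitutive stock, and size the run for roughly 10% of red cells being green. The 2A plots look clean because both colors require Tas. That stock counts active infections but omits silent or defective ones, so it could understate my denominator about tenfold. Permissiveness does not guarantee that the weak internal promoter gets going.

First I will infect lightly and measure f, red cells over all cells, and p, double-positives over red cells. This pilot matters because 10% is not established across constructs, lines or harvest times. For k double-positives I then need k/(f × p) cells. Supposing f is 0.005 and p is 0.1, getting 400 takes 800,000 cells and gives about 5% relative error. Assuming half were active would leave me with a fifth of the events I wanted.

My summary will give the RFP titer, p and the promoter behind RFP. Cells lacking GFP will be labeled RFP-only, since I cannot tell latency from damaged genomes or cassette effects without further work.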